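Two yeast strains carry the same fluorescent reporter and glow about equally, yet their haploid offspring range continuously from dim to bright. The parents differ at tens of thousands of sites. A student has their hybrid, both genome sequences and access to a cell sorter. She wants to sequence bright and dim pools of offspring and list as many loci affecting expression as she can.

**1. Why would sorting the first offspring undercount loci?**

One meiosis leaves neighboring alleles mostly together, so increasing and decreasing effects can cancel. An effect a beside an effect b appears as a + b(1 − 2R), where R is the recombinant fraction. Repeated sorting acts mostly on that net effect.

**2. What should she do instead?**

She should sporulate the hybrid, then twice mate the spores randomly in bulk and sporulate again, keeping populations large and unselected. For close loci, n meioses give R ≈ r(n + 1)/2, where r is the single-meiosis fraction. Three meioses therefore nearly double the signal from equal, opposite neighbors, and they sharpen peaks. She then sorts haploids from both 5% tails, ideally three times, and sequences them. If time is short, she should sacrifice repeat sorts first.

**3. How can she tell whether it helped?**

Results are mixed across labs, and the evidence for cancellation is indirect. She should sort some first-generation offspring identically and compare reproducible peaks at the same false discovery rate, estimated from controls sorted without regard to fluorescence.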